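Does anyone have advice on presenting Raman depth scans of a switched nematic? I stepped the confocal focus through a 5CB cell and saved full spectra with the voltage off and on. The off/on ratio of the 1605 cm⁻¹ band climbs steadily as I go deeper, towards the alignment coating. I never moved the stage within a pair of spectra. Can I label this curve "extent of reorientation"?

Best answer: Not yet. A stationary stage doesn't guarantee a stationary focus. The voltage changes the refractive index, altering your collected signal by a depth-dependent amount, so that climb could be largely optical.

Take the 625 cm⁻¹ band as an internal reference and plot (I₁₆₀₅/I₆₂₅)_off divided by (I₁₆₀₅/I₆₂₅)_on. Confirm on an aligned, untwisted cell that this reference doesn't vary with polarisation angle. Only a trend that survives, beyond the noise of both bands, indicates different reorientation. If the reference is unusable, say that your curve cannot establish one.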